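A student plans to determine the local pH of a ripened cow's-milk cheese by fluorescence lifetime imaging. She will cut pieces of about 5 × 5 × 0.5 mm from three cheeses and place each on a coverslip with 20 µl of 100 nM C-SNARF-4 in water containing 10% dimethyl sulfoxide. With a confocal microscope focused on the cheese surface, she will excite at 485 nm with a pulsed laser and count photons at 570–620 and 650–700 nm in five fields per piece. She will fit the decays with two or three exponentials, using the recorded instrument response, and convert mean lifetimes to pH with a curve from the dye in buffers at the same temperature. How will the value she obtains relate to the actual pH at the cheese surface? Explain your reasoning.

A buffer calibration applies only if the fitted decay belongs to the dye, so the cheese's own fluorescence must be small by comparison. Here that is unlikely. Cheese contains a few milligrams of riboflavin per kilogram, roughly 10 µM, about a hundred times the dye concentration. Riboflavin absorbs at 485 nm, and its emission tail extends through 570–620 nm. The dye absorbs more strongly, but its protonated form, which dominates at cheese pH, emits weakly. Background could therefore rival or exceed the signal. The redder channel receives less riboflavin light, but also little from the protonated dye.

Riboflavin's lifetime of several nanoseconds will probably lengthen the mean, and the buffer curve will misread that shift as pH. Extra exponentials cannot reliably separate a weak signal from an uncharacterized background.

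She should image unstained pieces at identical settings, raise the dye into the micromolar range until it dominates, and calibrate in cheese of measured pH, which also accounts for dye binding. As planned, her value will largely reflect autofluorescence and cannot be taken as the surface pH.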